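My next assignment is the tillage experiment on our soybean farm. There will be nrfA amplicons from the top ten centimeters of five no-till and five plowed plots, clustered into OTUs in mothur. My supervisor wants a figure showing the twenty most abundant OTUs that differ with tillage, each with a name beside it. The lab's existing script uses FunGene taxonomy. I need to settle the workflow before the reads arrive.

The figure needs names for abundant, treatment-responsive nrfA OTUs from farm soil, and that is exactly where plain FunGene lineages often stop at Bacteria.

So I will replace the script's references with clade-assigned nrfA sequences, including soil clones from those clades with their empty ranks padded. Every rank gets its sequence's clade as a prefix, from `CladeX_Bacteria` down to `CladeX_Genus`, without guessing clades from organism names. I will use the Wang method in classify.seqs at 50% bootstrap support, a serviceable cutoff if not a proven optimum.

Is this sure to work? No. It leaves far fewer such OTUs unclassified, but that knowledge comes from one agricultural soil setting, and some of my twenty may stay nameless. Greater accuracy is not established either, although I could measure errors with known sequences withheld from the references. Whether the prefixes or the closer references produce the gain is also open, which is a good reason to include both.

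I will use this database from the first run, labeling each OTU with its clade and deepest supported taxon, and clone-only matches with the clade alone.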